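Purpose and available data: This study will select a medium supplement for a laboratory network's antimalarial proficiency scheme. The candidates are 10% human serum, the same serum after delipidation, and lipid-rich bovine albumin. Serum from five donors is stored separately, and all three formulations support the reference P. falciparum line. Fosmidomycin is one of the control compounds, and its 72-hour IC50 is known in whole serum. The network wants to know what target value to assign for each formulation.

Supplements are normally accepted on drug-free growth and given a common target, but this overlooks prenol salvage, which matters only when isoprenoid synthesis is inhibited. Even 10% plasma blunts fosmidomycin, probably through geranylgeraniol, and delipidation lowers the IC50 roughly threefold. That estimate is thinly supported and may differ for serum, so it will guide dosing only.

Each donor's whole and delipidated serum will be assayed together. Extracted serum will be dialyzed, and its medium will receive 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Its twofold dilutions will extend sixteenfold either side of one third of the whole-serum IC50.

The primary endpoint will be the mean of ln[IC50(whole)/IC50(delipidated)] across donors, back-transformed with its confidence interval. An arm containing 5 µM geranylgeraniol, with higher drug concentrations, will verify salvage.

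Each formulation will receive its own measured target. None will be designated salvage-free, because lipid-rich albumin contains geranylgeraniol, and delipidated cultures may obtain prenols from erythrocytes or incomplete extraction. The fosmidomycin ratio will not be applied to other compounds.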